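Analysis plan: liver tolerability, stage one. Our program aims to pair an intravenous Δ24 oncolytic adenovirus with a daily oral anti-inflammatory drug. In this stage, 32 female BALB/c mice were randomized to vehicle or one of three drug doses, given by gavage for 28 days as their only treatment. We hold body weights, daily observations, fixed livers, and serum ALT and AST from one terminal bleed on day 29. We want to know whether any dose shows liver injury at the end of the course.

Compare each dose with vehicle using the day 29 serum, as in an ordinary repeat-dose drug assessment.

One bleed would be inadequate after intravenous Δ24 adenovirus. Incoming capsids can kill Kupffer cells, the liver's macrophages, with an associated enzyme rise at about 12 hours. Viral gene expression in the liver is linked to a separate, sometimes severe injury at 48–72 hours, so sampling either window alone can miss the other. These mice, however, received only oral drug or vehicle. They encountered neither capsids nor viral genes, and the terminal sample suits a question about the end of the course.

The analysis will proceed as follows.

1. Account for every animal, including any removed early. Flag hemolyzed samples before unblinding, because hemolysis can raise AST.
2. Plot individual ALT and AST values by dose. Log-transform them if the spread grows with the mean, and check for cage effects.
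3. Run a one-way ANOVA for each enzyme, with Dunnett's test against vehicle. Report effect sizes and 95% confidence intervals.
4. Have the liver sections scored blind, and read the enzymes alongside those scores, body weights and clinical signs.
5. Report which doses, if any, show injury after 28 days, limiting the conclusion to the drug alone.

No additional cohort is needed for this stage. The later stage that introduces the virus will need its own sampling schedule. Because laboratories report mixed patterns of viral liver injury, its investigators should check the timing in a pilot with their own vector, dose and strain.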